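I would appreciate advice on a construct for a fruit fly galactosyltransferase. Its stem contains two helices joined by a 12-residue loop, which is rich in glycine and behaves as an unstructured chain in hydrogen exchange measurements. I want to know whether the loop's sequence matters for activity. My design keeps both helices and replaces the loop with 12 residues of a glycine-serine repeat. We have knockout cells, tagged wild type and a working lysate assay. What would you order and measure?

Order the 12-residue replacement as designed. The segment you are removing is already flexible, so an equal number of flexible residues keeps about the same reach.

Matching counts becomes unreliable when the linker replaces a helix, which is much shorter than the same chain extended. In that case you would compare several lengths, including one near half the count, and interpret the most active. Both of your helices stay in place, so that mismatch does not arise.

Transfect the mutant, wild type and empty vector into the knockout cells in parallel. Measure the cellular glycan product, then divide lysate activity by enzyme abundance, including cleaved species likely to carry the complete catalytic domain. Compare localization with Golgi and endoplasmic reticulum markers.

Normal activity would show that the native loop sequence is dispensable for activity at this expression level. A reproducible loss would justify restoring native residues in small groups to find those that matter. If the mutant also stays in the endoplasmic reticulum, look at folding or trafficking before proposing a catalytic role.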